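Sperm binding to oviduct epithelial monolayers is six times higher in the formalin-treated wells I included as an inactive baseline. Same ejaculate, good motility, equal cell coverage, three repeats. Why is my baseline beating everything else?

Most likely, fixation has made the surface sticky. Formalin preserves many sperm-binding sugars and may cross-link or unmask other sites, so it makes a poor inactive control. The effect varies between systems, so check these contributors too:

1. Residual fixative is trapping or immobilising sperm. Quench with 100 mM glycine in PBS for 20 minutes, wash three times, then soak in medium for an hour and replace it.
2. Damaged membranes are exposing nonspecific sites, especially as formalin usually contains methanol. Use 1 to 2% methanol-free formaldehyde for 10 minutes, and block all wells with 1% BSA.
3. Live cells shed sperm through secretions and any ciliary activity, while fixed cells accumulate them. Compare 15 and 60 minutes, and use the earlier count if the gap widens.

For a quick diagnosis, split one ejaculate across live, fixed, and fixed, quenched and blocked wells, and watch before rinsing. Normally bound sperm attach by the head with beating tails. Motionless sperm lying flat suggest an artefact, however good their starting motility. Also add sperm to medium that has sat in a fixed well for an hour, since lost motility points to carryover.

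Even lightly fixed, quenched cells may stay sticky, so for an inactive baseline, try unfixed cells given the lowest sodium azide dose that suppresses metabolism. Wash five times, and confirm that the layer stays inactive and intact and the sperm motile. If only fixed wells bind more, suspect fixation chemistry. For a low-binding baseline, use a live, non-reproductive epithelial line, with coating-only wells for background.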